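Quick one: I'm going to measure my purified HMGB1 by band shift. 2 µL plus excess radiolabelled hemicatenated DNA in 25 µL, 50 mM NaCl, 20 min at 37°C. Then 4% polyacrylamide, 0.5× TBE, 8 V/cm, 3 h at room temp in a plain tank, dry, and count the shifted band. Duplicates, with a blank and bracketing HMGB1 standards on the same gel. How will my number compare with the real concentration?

With the probe in excess, shifted counts should be proportional to the HMGB1 you add, so reading them off your standards should give the right concentration.

The thing I'd wonder about is three hours in room-temperature TBE, because a weak complex can fall apart on the way down. HMGB1 on ordinary linear DNA would be vulnerable to that. On hemicatenated DNA, though, it binds extraordinarily tightly, with roughly picomolar affinity or better, and the gel favours rebinding by keeping the partners close. At 8 V/cm in 0.5× TBE, heating should be modest too. Besides, to bias your number, dissociation would have to take a different fraction from the sample than from the standards. They form the same complex, in similar amounts, on the same gel, so any small loss cancels.

Your number should therefore match the real concentration of active HMGB1, within pipetting and counting error. Subtract the blank, interpolate the mass and divide by 2 µL. The plain tank is fine.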